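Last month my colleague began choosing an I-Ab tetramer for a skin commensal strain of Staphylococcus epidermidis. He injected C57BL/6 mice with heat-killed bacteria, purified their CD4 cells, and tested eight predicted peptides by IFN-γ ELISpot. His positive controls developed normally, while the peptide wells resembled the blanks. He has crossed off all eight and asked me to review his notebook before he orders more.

The assay ran properly, but it cannot exclude these candidates. Priming with an entire bacterium probably scatters the response across many specificities, so a usable epitope may contribute only a handful of spots. How often this happens is not well established, and he can check his own eight by reversing the design.

He should prime separate groups subcutaneously with 100 µg of one peptide plus 25 µg LPS in incomplete Freund's adjuvant. On day 12, he should culture their CD4 cells with irradiated naive splenocytes and recall with whole killed bacteria and with peptide in separate wells. The injection makes the cells plentiful, and the bacteria test natural processing.

A candidate passes if both IFN-γ responses, minus no-antigen counts, exceed those in mice given adjuvant alone. An impressive peptide well cannot compensate for failed bacterial recall.

Ideally, two passing candidates become tetramers. He should accept one only if magnetic enrichment from skin-draining nodes shows more CD44-high CD4 binders after colonization than after sham treatment, with negligible CD8 staining.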